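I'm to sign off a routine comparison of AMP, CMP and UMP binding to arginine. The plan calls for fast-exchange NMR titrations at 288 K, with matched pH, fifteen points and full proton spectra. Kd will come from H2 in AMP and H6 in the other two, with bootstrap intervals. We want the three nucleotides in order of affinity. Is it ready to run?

Each contender is represented by a single source of data, and its uncertainty is estimated entirely within that source. Differences between sources can then masquerade as differences between contenders. I remember that separate rabbit cohorts can make antibodies of unequal potency after the same vaccine, nobody knows why, so giving each vaccine its own cohort can manufacture a winner.

Here each nucleotide gets its own proton. Protons even on one molecule can disagree enough to overturn a ranking, and bootstrapping one curve won't reveal that. I could announce a base preference that depends on the peaks selected.

The acquisition can stand, but I'll rewrite the analysis. Every resolved, nonexchanging proton gets a diagnostic fit. If they agree, or the only outliers have small or nearly linear shifts, I'll rank by a shared Kd per nucleotide and show the spread. Conflicting large, saturating shifts get separate apparent values. Any order I claim must survive removing each proton, and important ones will need another technique, since pooling is unproven for these pairs.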